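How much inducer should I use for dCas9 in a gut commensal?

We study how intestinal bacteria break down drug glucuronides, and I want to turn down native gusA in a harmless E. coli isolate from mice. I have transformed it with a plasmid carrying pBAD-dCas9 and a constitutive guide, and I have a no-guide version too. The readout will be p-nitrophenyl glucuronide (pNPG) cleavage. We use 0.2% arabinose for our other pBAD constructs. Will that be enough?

Begin with none. Arabinose at 0.2% can hold GusA down without any guide, probably by catabolite repression. You could mistake that for silencing, and even a matched control would leave you comparing two tiny signals. The dCas9 that leaks from uninduced pBAD can be sufficient for a knockdown of around 100-fold.

That figure is not established for your isolate, because leak depends on host, copy number, and medium. To check, dilute overnights 1:50 into selective LB plus 1 mM pNPG, without added sugar. Include the no-guide strain both with and without pNPG. After three hours at 37°C, wash, measure OD600, permeabilize with SDS and chloroform, and follow cleavage of fresh pNPG at 405 nm. Divide each linear rate by OD600.

You want pNPG to boost the control by about two orders of magnitude and your guide to remove most of that boost. If so, stay at zero arabinose, however faint dCas9 looks on a Western. If several well-placed guides all fail, work upward from trace doses, keeping only those that leave control activity intact.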